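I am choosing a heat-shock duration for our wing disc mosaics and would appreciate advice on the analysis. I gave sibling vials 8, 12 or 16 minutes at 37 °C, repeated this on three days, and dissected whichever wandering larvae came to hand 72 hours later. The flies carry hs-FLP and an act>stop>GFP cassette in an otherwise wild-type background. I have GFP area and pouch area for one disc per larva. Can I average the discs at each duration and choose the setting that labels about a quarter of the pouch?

Averaging discs from unsexed larvae is the usual approach, and its weakness appears when the clones are Minute losers. Those cover considerably less of the pouch in males, so the average depends on who was picked. Your cassette only switches on GFP in wild-type cells. These are neutral clones, for which coverage shows no detectable sex difference, so go ahead and average them.

First, divide the GFP area inside each pouch by the area of that pouch. Then calculate a mean for each duration on each day, and plot those means against duration with the individual discs behind them. Keeping the days visible will show how reproducible the induction is.

Choose the duration that comes consistently closest to 0.25, and look at the images to confirm that the clones are separate enough for your purpose. If the target falls between two settings, try an intermediate time in your next round. Keep larval age, water-bath temperature and the interval before dissection constant. You have no reason to repeat this calibration with sorted larvae.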